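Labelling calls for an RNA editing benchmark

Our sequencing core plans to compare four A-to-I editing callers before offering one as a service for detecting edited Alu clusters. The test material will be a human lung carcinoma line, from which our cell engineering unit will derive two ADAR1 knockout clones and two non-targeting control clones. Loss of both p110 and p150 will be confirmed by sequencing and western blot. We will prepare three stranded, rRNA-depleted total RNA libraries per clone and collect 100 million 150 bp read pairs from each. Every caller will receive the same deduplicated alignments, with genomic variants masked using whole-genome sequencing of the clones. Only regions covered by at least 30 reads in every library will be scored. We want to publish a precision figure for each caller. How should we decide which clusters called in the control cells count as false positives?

A knockout can expose false calls only if it removes the real signal, so what could still edit Alu RNA in these clones? They retain ADAR2, a nuclear enzyme that also acts on double-stranded RNA. Your total RNA libraries will be rich in introns, where inverted Alus form just such duplexes. A persistent cluster could therefore be real, and calling it false risks penalising the most sensitive caller. Masking variants and requiring coverage do nothing to resolve that. Reports differ on how much Alu editing survives ADAR1 loss, so it needs checking in this line.

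I would ask your unit to derive ADAR1/ADAR2 double knockouts as well. Recount G over A plus G at the same positions in every genotype. Accept clusters that lose nearly all their signal in the double knockout, count those essentially unchanged as false, and leave intermediate cases unresolved, giving precision as bounds.

To see how much real editing the single knockouts retain, compare their A-to-G clusters with C-to-T clusters called identically. Any excess due to ADAR2 should disappear in the double knockouts.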